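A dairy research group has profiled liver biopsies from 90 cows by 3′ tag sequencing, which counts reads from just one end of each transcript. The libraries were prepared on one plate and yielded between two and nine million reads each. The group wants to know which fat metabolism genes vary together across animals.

Let L be log library size, and write a gene's log count as a + bL + noise. Total-count scaling subtracts L, leaving slope b−1. Many genes have b ≠ 1, so a pair's covariance gains (bA−1)(bB−1)Var(L). Matching signs inflate correlation, while opposing signs can hide it, even on one plate with clean principal components.

Therefore calculate each normalized gene's Spearman correlation with L. About 95% should lie within ±2/√n, here ±0.21. If many more fall outside, regress each gene on L and correlate the residuals, remembering that biology confounded with library size disappears too.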